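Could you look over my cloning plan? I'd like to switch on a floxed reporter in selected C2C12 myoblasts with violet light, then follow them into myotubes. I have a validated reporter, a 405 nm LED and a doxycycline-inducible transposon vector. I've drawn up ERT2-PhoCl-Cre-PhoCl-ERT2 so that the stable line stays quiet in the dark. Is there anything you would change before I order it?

Labelled cells appear when PhoCl cleavage frees Cre from its cytoplasmic anchors. Your layout needs two cleavages and can photoconvert without recombining in stable lines. Order Cre-PhoCl-ERT2-linker-ERT2 instead, keeping Cre full-length and its N-terminus free. One cut then sheds both anchors. Don't drop the second ERT2, since it reduces leak. Keep expression low and brief: try 2-10 nM doxycycline for 24 hours, wash, and illuminate promptly. The evidence is narrow, so compare reporter switching in lit and dark myoblasts after five to six days.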